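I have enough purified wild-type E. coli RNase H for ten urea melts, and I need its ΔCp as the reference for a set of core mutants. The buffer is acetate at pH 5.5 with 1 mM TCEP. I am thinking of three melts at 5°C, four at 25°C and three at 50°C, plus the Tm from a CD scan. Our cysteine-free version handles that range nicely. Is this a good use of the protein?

I would change the temperatures: run duplicates at 15, 25, 35, 42 and 50°C.

Below 15°C, the wild type's apparent ΔG stops falling and sits above the Gibbs-Helmholtz curve. Your 5°C value would be roughly 1 kcal/mol above it, which by calculation makes ΔCp about a quarter too small. You would get no warning, because a three-parameter curve passes through the means at three temperatures however many replicates you collect.

Your cysteine-free protein offers no reassurance, as the behavior hinges on a single cysteine, and 1 mM TCEP does not remove it. The mechanism has not been worked out, so don't interpret it as real added stability.

Here is how I would proceed.

1. Prepare all ten melts with the wild type itself, and give the 15°C samples at least a night to equilibrate.

2. Make sure the warm samples stay soluble and have native baselines. If they aggregate, incubate more briefly and verify that two incubation times give midpoints within about 0.1 M.

3. Obtain ΔG from each melt and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Work in kelvin. Ts marks maximum stability, and ΔHs is the enthalpy of unfolding at Ts.

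4. Test the boundary in your buffer by refitting without 15°C and predicting that pair. Keep them unless both miss in the same direction by more than replicate scatter and prediction uncertainty allow. State any exclusion.

5. Plan on doing without the Tm. Thermal unfolding of the wild type is poorly reversible at pH 5.5, and you would need to recover around 80% of the CD signal or better to use it as a zero of ΔG.

6. Get error bars by resampling replicates at each temperature and refitting. Those describe noise alone, so examine the residuals and say how much the cutoff changes ΔCp.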